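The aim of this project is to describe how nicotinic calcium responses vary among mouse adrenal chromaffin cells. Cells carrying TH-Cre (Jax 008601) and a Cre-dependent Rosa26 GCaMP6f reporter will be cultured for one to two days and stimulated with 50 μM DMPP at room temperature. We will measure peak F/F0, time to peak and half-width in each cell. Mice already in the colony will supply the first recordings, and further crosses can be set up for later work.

Each trace combines light from GCaMP6f with the cell's own autofluorescence, which remains after cell-free background is subtracted. F/F0 cancels expression level only when the indicator dominates the baseline. With this driver, labeling is patchy and can cover as little as a tenth of chromaffin cells. Barely fluorescent cells give peaks seven- to eightfold smaller than bright cells, with nearly unchanged timing, so a pooled distribution cannot be read directly as variation in calcium. Weak expression may be responsible, but lower resting calcium with a smaller rise is also possible.

1. All new crosses will use Sox10-Cre (Jax 25807). This is the most important change, because it labels essentially all chromaffin cells and gives consistently large responses, around fifteen times baseline. It also labels glia, but these are undetected in short-term cultures. GFP and tyrosine hydroxylase immunostaining will document identity and coverage.

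2. Recordings from the remaining TH-Cre mice will use identical illumination and camera settings. Cells will be grouped by resting brightness, without reference to their responses, and described as having high or low basal fluorescence.

3. Counts, amplitudes, times to peak and half-widths will be reported separately for each group. Bright cells respond about as strongly as Sox10-Cre cells and will receive ordinary F/F0 analysis.

4. Because our conclusion concerns differences between cells, we will record DMPP responses from both groups in one dish and then saturate the indicator with ionomycin and high calcium. The signal of reporter-negative cells, A, will be subtracted from all values.

5. For each cell we will calculate the maximum, Fmax − A, and the fraction reached with DMPP, (Fpeak − A)/(Fmax − A). A much lower maximum in dim cells with a similar fraction will point to weak expression. We will report a smaller calcium response if their maximum matches that of bright cells and their fraction is lower.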